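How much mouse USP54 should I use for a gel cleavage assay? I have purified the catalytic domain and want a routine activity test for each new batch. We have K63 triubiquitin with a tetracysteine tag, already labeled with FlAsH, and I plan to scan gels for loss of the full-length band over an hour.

Most people would add enzyme until the band disappears on schedule, but that can hide an artifact. FlAsH impairs USP54, so these chains can understate activity. Assume the mouse enzyme is susceptible until you have checked.

Rebuild the chains with a single cysteine in a C-terminal tail on the proximal ubiquitin. Attach TAMRA–maleimide, quench, and remove free dye. Then digest labeled and unlabeled chains under identical conditions and compare them by Coomassie. Optimize the enzyme concentration for your batch test only once their rates agree.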